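How much of a tool's effect survives when you break the tool? Prime editors can silence a gene by writing a stop signal into it. Yet a version unable to write, aimed at the same spot, can still lower the gene's protein somewhat. The reason is unknown, but protein loss consequently overstates editing.

Beetle larvae lacking a digestive enzyme offer another example. A dietary replacement helps them survive, and retains some benefit after boiling, probably because it is an easy meal. In each case, simply supplying the agent accomplishes part of what its special function seemed to do.

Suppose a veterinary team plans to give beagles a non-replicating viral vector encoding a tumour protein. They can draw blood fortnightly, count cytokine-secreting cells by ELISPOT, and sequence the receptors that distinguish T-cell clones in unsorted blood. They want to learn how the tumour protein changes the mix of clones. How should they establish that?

The protein cannot arrive without its packaging, and a simple before-and-after comparison would merge their effects. Encoding it is the special function, like editing or digestion, while the remaining preparation may rouse T cells regardless. The team could credit the protein with an upheaval that would have happened anyway.

Whether dogs respond this way needs checking. Limited mouse evidence indicates that an empty lentiviral vector can reduce receptor diversity about tenfold, rivalling the vaccine, even when ELISPOT overwhelmingly favours the encoded protein.

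The team should therefore include its own broken tool, an empty vector matched in manufacture, dose, route and schedule. They should sequence both groups around every injection and compare changes at equal read depth. Alongside diversity, they should measure the share held by clones above 1% and the use of the receptors' V and J gene segments. These may discriminate better, but only differences from the empty-vector dogs should be attributed to the protein.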